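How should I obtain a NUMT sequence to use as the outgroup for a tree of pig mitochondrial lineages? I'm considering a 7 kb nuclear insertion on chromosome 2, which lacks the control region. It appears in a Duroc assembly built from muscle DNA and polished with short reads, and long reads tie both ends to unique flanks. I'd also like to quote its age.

**Best answer:** Most people would ask whether this is stray mitochondrial DNA joined to a chromosome by mistake, but your flank-spanning reads settle that.

What remains open is the interior, which was called from a pool dominated by a similar molecule. Wherever reads from a plentiful relative can align to a rare sequence, they may outvote its own. Here mitochondrial reads could erase the very differences that make an outgroup useful, drawing it towards modern pigs and misplacing your root.

Probably by this route, a correctly placed pig NUMT of about 90% identity can appear as 98%, and so look roughly five times too young. Before using yours, find it by its flanks in several independent assemblies and align every copy to one mitogenome. Compare the identities, which should be nearly equal. If they are, trust the sequence, and use it as your outgroup provided that the insertion predates the lineages in your tree. If one stands several points higher, rebuild the insertion from raw long reads anchored in the flanks, and take both root and age from that.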